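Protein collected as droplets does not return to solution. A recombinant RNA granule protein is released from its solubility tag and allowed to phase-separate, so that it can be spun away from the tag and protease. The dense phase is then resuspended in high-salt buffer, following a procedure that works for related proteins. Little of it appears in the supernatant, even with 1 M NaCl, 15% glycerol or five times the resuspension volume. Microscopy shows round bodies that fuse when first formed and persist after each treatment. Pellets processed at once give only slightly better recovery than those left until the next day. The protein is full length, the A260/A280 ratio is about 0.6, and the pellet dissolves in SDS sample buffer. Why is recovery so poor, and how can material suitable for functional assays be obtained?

The likeliest explanation is that this protein's dense phase is held together by interactions that salt does not weaken, so try arginine on fresh droplets first. High salt dissolves condensates driven by charge, but aromatic and hydrophobic contacts survive it and can even strengthen, so a procedure for related proteins need not transfer. Some RNA granule proteins, such as yeast Edc3 and Pat1, resist salt and glycerol yet dissolve in arginine, which may compete for those contacts. They also condense below 1 µM, so fivefold dilution may achieve little. The droplets may also gel soon after forming or when packed by centrifugation, since early fusion only shows that they began as liquids. Disulfide crosslinking is a less likely third cause. The absorbance ratio argues against nucleic acid, and overnight ageing is not the main problem.

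Whether arginine suits this protein needs testing. Divide droplets less than an hour old among 0, 50, 100, 250, 500 and 750 mM arginine at pH 7.5, as older ones can need more. Alongside, try 2 M urea, a pH well away from the isoelectric point, low salt, and 10 mM DTT. Compare room temperature with 37 °C and ice, since cold resuspension promotes condensation of many such proteins. After 15 minutes, spin and run the supernatants and pellets on a gel. Rapid clearing with mild treatment indicates a reversible phase in the wrong solvent, while a need for strong denaturant suggests gelation. Rescue by DTT points to disulfides, which a nonreducing gel can confirm.

If arginine works, confirm on a trial pellet, then pellet promptly and resuspend at once in the lowest concentration giving nearly full recovery. Keep it in the stock, since removal can restart condensation, and match the residual arginine in assay controls.

The most dependable route to functional material is to avoid collecting droplets at all. Purify the intact fusion, finish with size exclusion, and release the tag in the assay itself, with uncleaved and protease-only controls. If the tag and protease must be removed, cleave in arginine or another additive that prevents condensation, or below the condensation threshold if practical, and separate them by reverse affinity or size exclusion in the same buffer. Check cleavage on a small scale, because additives can slow the protease.

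Existing pellets that resist arginine can usually be dissolved in 6 M guanidine or 8 M urea and then diluted or desalted just before use. That is reasonable for a disordered protein, but folded RNA-binding domains would need refolding. Whichever route is used, confirm that the recovered protein is unaggregated and binds RNA comparably to the fusion.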